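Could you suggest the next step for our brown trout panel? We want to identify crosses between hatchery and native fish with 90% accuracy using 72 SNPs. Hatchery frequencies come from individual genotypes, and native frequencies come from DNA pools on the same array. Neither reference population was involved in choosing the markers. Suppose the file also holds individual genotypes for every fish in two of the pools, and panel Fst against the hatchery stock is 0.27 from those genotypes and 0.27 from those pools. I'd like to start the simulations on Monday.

Go ahead with the frequencies as they stand. Pool estimates call for an adjustment when they give higher Fst than the same fish typed singly, or when that comparison cannot be made. Yours give 0.27 both ways at the very markers you will use.

Draw parental genotypes from the two references, cross them to make first-generation hybrids and backcrosses, and run your assignment program on the simulated fish. Your references are already independent of marker choice. If at least 90% of each class is assigned correctly, adopt the panel.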